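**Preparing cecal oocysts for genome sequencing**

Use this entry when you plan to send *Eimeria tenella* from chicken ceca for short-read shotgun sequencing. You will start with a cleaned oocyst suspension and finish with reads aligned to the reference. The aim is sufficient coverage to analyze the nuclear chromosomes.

1. Do not judge readiness by yield. DNA-rich fresh extracts can produce few parasite reads.
2. Shake the oocysts in 2% w/v potassium dichromate at 21 °C for about five weeks. Extracting upon sporulation can lose nine-tenths of that nuclear depth. This is known for Guelph, so pilot other strains first.
3. Do not assume bleach or stronger lysis replaces waiting. Both are unproven shortcuts, although storage may act through contaminant decay or easier breakage.
4. Wash, disrupt and extract. Many reads may remain unmapped, so order generously.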